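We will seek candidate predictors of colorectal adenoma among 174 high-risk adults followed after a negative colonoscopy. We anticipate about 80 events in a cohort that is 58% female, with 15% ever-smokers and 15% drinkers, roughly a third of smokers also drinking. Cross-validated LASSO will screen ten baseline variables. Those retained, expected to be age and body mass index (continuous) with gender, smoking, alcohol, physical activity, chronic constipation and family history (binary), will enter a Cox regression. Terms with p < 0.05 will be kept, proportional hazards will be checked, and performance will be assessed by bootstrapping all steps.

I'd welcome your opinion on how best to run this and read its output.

My first thought is whether smoking, drinking and gender overlap too much to separate. About nine people would both smoke and drink, giving a correlation near 0.22 and a variance inflation of about 1.05. Even if every smoker were male, that correlation would be only about 0.5. I would worry at inflation factors around five, and these should stay below roughly two, so collinearity is unlikely to matter.

Next I consider precision. With 80 events, a factor present in 15% has a log hazard ratio standard error of roughly 0.3, so it needs a hazard ratio near 1.9 to reach significance. Modest predictors will often drop out, and survivors will look somewhat too strong. That is tolerable for finding candidates, particularly as your bootstrap repeats the selection.

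I would therefore run it as planned, using Cox LASSO, keeping age and body mass index continuous, and checking Schoenfeld residuals. I would report each variable's bootstrap selection frequency, the optimism-corrected C-index and calibration slope, and the full ten-variable model alongside the final one. I would read retained terms as candidate predictors of adenoma detection that need external validation, their p-values as optimistic, and dropped terms as unresolved.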